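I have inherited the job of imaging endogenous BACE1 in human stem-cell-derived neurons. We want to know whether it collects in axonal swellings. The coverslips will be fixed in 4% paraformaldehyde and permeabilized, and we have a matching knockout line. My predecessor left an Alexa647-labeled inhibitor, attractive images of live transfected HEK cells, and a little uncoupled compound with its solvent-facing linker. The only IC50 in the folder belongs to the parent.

That IC50 tells me little about the probe. Alexa647 roughly doubles the molecule, and pointing it toward solvent does not stop it affecting binding. With a BACE1 inhibitor, this cyanine can give about a hundredth of the potency that Alexa488 or Alexa568 gives. The HEK images do not reassure me either, since so weak a probe can stain live overexpressing cells and still fail on fixed ones.

I will spend the remaining compound on Alexa488, a sulfonated rhodamine, and accept more autofluorescence. The ranking has little evidence behind it across inhibitors, so I need the parent and both conjugates on one assay plate, plus probe-only wells and an independent binding check.

Occupancy is c/(c + Kd). With free probe c at 200 nM, I need a Kd near 20 nM or lower to fill about 90% of sites before washing.

On the neurons, I will start at 200 nM for 15 minutes at room temperature and titrate. If only unfixed companions stain, I will label before fixing. Knockout neurons and coverslips pretreated with 2 µM unlabeled inhibitor must lose the signal.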